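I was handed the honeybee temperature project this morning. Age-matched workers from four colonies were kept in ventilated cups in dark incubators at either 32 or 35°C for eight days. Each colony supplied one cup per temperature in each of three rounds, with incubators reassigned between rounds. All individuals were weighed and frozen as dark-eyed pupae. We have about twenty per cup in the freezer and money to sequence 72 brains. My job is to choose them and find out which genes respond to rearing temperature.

My first thought is whether equal age makes these animals comparable. Adult workers caged for about a week divide into nurse-like and forager-like bees, even in darkness, and that difference can swamp a treatment's effect on the brain. With such adults, I would classify each by cuticular hydrocarbons, backed by gland scores and weights, before picking brains.

But ours were frozen as pupae. None had begun adult life, so there are no nurses or foragers to distribute unevenly among cups. Hydrocarbon profiles matched against adult references would tell me nothing useful about which to choose.

I will therefore draw three pupae at random from each of the 24 cups and spread both temperatures across dissection days and library batches. I will fit expression ~ temperature + round + batch, with cup nested in colony as random effects and a random effect for each incubator run, then control the false discovery rate at 5%. Temperature also changes the pace of pupal development, so I will describe the result as its total effect at this age.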